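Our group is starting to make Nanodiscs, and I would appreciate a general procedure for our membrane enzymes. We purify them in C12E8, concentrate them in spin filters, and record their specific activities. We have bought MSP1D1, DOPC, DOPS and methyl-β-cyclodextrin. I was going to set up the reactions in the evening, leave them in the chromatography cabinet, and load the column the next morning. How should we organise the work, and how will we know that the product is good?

Plan on a short, warm reaction followed by cold purification. Both of your lipids stay fluid in the cabinet, yet with cyclodextrin they assemble into fewer, more heterogeneous discs there. The likely reason is that detergent removal outruns lipid exchange, so do not rely on an overnight wait to make up for it.

First, work out how much detergent is present. Spin filters retain C12E8 micelles, so multiply the buffer's percentage by the concentration factor, then by 18.6 to obtain mM. Convert this to moles and add the detergent supplied with the lipid.

Next, prepare 100 µl test mixtures without glycerol. Use roughly eight MSP1D1 per enzyme, approaching sixteen when detergent is 0.5–1%. More scaffold helps yield better than more cyclodextrin does, although it makes more empty discs. Vary the added lipid upward from zero, since copurified lipid may suffice.

The next step matters most. Give each mixture 5 minutes at 30 °C before adding any cyclodextrin. Deliver one mole per mole of detergent in a single shot, mix straight away, and maintain 30 °C for 10 minutes. Extend this to 15 minutes when you scale up to millilitres.

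Now move to 4 °C. Clear the sample for 20 minutes at 100,000 × g and separate it by size exclusion in detergent-free buffer.

Choose the condition with the tallest, narrowest loaded-disc peak at 280 nm, verifying that enzyme and scaffold emerge together before the empty discs. To detect heat damage, dissolve a portion again in detergent with substrate and compare its turnover per enzyme with the original preparation. Intact discs can mislead here, because their lipids affect activity.

How much cold assembly costs with an enzyme in the disc has not been established. For a fragile target, try aliquots at several temperatures and adopt the coolest that gives a sharp peak with full activity. If you change detergent, lipid or scaffold, first optimise time and temperature on empty discs.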